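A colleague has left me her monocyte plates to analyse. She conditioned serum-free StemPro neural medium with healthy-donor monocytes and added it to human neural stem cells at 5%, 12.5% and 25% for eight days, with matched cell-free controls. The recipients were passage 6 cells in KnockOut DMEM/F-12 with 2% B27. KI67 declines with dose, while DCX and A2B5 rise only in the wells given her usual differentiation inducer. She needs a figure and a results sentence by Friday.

Before I write that two markers did not move, I should ask whether they had the chance. Neurobasal/B27 can hide a differentiation response to monocyte factors while KI67 still drops. Long expansion can do something similar, erasing the A2B5 response and weakening the DCX response by about passage 20 to 30. In either case, I would ask for a repeat using cells below passage 10 in KnockOut DMEM/F-12 with B27.

Those are already her conditions. Her inducer also raised both markers, so the cells could respond and the stains could show it. I have no reason to send her back to the hood.

I will analyse the plates as usual. For each marker, I will fit percent positive ~ conditioning × dose + (1 | experiment), adding a donor effect if donors were reused across experiments. The figure will show each dose beside its cell-free control, with confidence intervals to indicate how large an increase could have been missed.

If the fits agree with the plots, my sentence will be: "Under these culture conditions, monocyte-conditioned medium reduced KI67 positivity without detectably increasing DCX or A2B5."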